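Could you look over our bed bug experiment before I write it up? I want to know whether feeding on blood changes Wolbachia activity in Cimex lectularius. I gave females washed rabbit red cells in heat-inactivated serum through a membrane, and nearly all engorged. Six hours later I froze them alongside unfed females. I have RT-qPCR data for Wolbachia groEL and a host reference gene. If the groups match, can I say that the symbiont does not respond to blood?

That conclusion would mistake a processed meal for blood. Heating disables serum components and can erase a Wolbachia transcript rise in mosquitoes. The evidence is narrow, so test it in bed bugs. Split one batch of fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. Run both meals alongside unfed females. Unheated versus unfed addresses your question, while unheated versus heated measures the effect of heating. Until then, limit your claim to a meal containing heat-inactivated serum, however well the bugs fed.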